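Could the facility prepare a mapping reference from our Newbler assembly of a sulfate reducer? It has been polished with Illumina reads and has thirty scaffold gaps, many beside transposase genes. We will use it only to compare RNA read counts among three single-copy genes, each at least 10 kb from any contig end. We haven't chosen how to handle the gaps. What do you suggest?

Homopolymer errors are the usual concern with such assemblies, but your polishing addresses them.

Our standard merger requires overlaps to agree to the last base, and rigid requirements can systematically discard atypical true cases. In metabolite analysis, for instance, an intensity cutoff can keep a compound's main ion while dropping the weak ones needed to assign its mass. Here, a transposase contig assembled from several sites may end in one site's flank, and be refused at all the others.

That may well leave some of your gaps open. To affect your answer, however, it would have to change the sequence to which your counted reads map. All three genes are unique and far inside contigs, so they collect the same reads either way.

We will therefore run the standard merger, leave unresolved gaps as Ns, and send you the reference. Map and count as usual.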